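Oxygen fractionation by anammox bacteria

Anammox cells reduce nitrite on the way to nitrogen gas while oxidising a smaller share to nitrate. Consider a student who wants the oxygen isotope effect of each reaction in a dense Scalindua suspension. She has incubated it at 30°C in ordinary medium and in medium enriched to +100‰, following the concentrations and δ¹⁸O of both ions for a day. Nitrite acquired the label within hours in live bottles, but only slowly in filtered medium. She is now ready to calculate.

A quick joint fit could give her effects that are wrong by several per mil, with convincing curves and no warning. Her cells are accelerating oxygen exchange between nitrite and water. Any flaw in describing that process grows with enrichment, and the fitting routine compensates by adjusting the isotope effects. Because genuine effects are the same in every water, comparing separate estimates exposes the problem.

Two waters cannot reliably tell a progression from scatter. She should use about four, such as unlabelled, +25, +55 and +110‰, with three bottles apiece and every biomass batch represented at every level.

Her isotope mass balances need an exchange contribution to the rate of change of nitrite δ¹⁸O:

k(δwater + εeq − δnitrite).

Here εeq stays at the abiotic equilibrium value, roughly 12‰ at this temperature, and k sums the measured abiotic rate and a fitted biological one. Freshly formed nitrate follows

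δ¹⁸O ≈ ⅔δnitrite + ⅓δwater − E,

where E = ⅔εoxidation + ⅓εwater, and εwater is the effect of incorporating water oxygen.

The essential step is to solve each bottle separately and plot all the estimates against δwater. E belongs among them: although better determined than either component, it can drift enough to change sign. Pooling is justified only in the absence of trends.

Should a trend appear, she refits with k fixed at successive values common to all bottles. This may cure one parameter without curing another. Whatever remains is reported as model uncertainty, since missing exchange is a likely but unproven explanation.

For ocean applications, she can favour the near-natural estimates, without assuming them unbiased, and explore the full range in sensitivity tests. Highly enriched bottles serve mainly to determine exchange, whose rate needs reassessing at ocean cell densities.

Finally, she compares each posterior with its prior, having permitted either sign (positive is normal). Forcing oxidation to be negative cannot establish an inverse effect, and an εwater that resembles its prior remains largely an assumption.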